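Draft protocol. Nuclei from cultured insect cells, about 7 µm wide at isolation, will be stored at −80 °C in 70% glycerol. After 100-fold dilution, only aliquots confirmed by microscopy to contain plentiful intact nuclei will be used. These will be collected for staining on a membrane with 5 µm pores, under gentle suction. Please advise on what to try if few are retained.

Comments. Lysis on thawing is the obvious suspect, but the microscopy check excludes it. Notice instead that the cutoff is chosen before preservation and applied after it. A size margin can vanish if preserved material fails to recover when its medium is restored.

Human nuclei stored this way can stay around 25% narrower and 33% lower, although the evidence is limited to one line and the reason is unknown. Insect nuclei might shrink too, by their own amount, and escape through the pores. Loading more would then waste stock. Choose the membrane from the stored nuclei, as follows.

1. Keep the filtrate and inspect it for intact nuclei.
2. Split one preparation, and size at least 20 fresh and 20 thawed nuclei suspended in the final buffer.
3. Repeat at the normal interval between thawing and filtering.
4. Select pores comfortably below the smallest thawed widths, and confirm retention with an identically stored aliquot.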